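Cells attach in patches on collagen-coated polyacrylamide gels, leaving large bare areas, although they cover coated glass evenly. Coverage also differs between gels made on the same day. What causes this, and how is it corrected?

The likeliest cause is uneven collagen coupling. Polyacrylamide adsorbs almost no protein, so cells attach only where the crosslinker worked. To confirm, immunostain the collagen on a few gels, including one made without crosslinker. Patchy staining points to the first three causes below.

1. Sulfo-SANPAH, if you use it, hydrolyzes quickly in water, so later gels get weaker activation. Freeze single-use aliquots in dry DMSO and dilute to 0.5 to 1 mg/ml in 50 mM HEPES, pH 8.5, immediately before use. Cover each gel completely, expose to 365 nm light at a fixed distance for five to ten minutes, rinse and repeat.

2. Collagen aggregates when neutral and warm, giving bright clumps. Dilute it cold to about 0.1 mg/ml, add it straight after rinsing, and rock overnight at 4°C.

3. The surface may have dried or polymerized unevenly, leaving rings or rough areas. Degas the mix, use fresh persulfate, rinse excess water repellent off the top coverslip, and keep gels wet.

4. If staining is uniform, suspect seeding. Equilibrate gels in medium for 30 minutes, add a well-dispersed suspension, and leave them undisturbed for an hour.

If coupling remains erratic, copolymerize acrylic acid NHS ester into the gel, which removes the UV step. Including a little fluorescent collagen lets you reject bad gels before seeding.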